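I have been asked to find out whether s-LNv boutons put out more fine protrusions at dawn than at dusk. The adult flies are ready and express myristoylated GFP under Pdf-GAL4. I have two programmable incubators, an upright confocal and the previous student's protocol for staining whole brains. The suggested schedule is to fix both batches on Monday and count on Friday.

The thin filopodia that cover living s-LNv boutons are lost on fixation, even in a brain that looks perfectly preserved. Monday's batches could therefore give me two low, similar counts whatever the truth. I need native GFP in unfixed tissue.

That means one brain at a time, so I will offset the incubators and alternate dawn and dusk flies in short sessions across the week. I must verify that their temperatures agree and keep reporter copy number equal, since temperature and membrane GFP could each influence remodelling.

I will dissect in saline without pulling the dorsal surface, lay the brain posterior side up on poly-lysine glass, and scan quickly and gently through the dipping lens. Fifteen minutes is only a working limit, so I will first rescan a few brains to see when they bead, swell or change counts.

From coded stacks, I will calculate each brain's filopodia per bouton and per terminal, then look for trends with delay or brightness. My conclusion will apply to explants, as intact flies may differ.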